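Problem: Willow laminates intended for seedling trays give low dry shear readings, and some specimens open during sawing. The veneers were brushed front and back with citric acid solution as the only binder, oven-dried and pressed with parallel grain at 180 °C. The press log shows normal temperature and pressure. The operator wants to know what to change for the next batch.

Remedy: Treat only one face in each joint, leaving its partner bare. Brush on 134 g/m² of 50% solution, mark that side and dry for six hours at 60 °C. Stack with the marks upward under an uncoated top ply, and press in stages peaking at 3 MPa. Resist adding acid, since bonding relies on close contact between the wood surfaces, and two coated faces can delaminate. This guidance comes from poplar and its cause is unproven, so confirm it by shear-testing willow panels coated each way and pressed identically.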